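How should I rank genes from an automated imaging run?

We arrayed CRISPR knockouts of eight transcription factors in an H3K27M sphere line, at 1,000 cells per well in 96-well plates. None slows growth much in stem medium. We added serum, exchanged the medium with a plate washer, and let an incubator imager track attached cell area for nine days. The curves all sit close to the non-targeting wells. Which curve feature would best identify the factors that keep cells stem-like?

Probably none will do it reliably. Your movies cover the period when controls and knockouts both settle down. The telling event can come after two to three weeks of cell loss, when controls regenerate floating spheres. **Extend the run to at least four to five weeks and count those spheres.**

Resistant cells can be rarer than one in a hundred, so your wells may contain too few, and the washer can remove their offspring. I would rerun it this way:

1. Go back to cells untouched by serum. Resistance acquired in your plates would need roughly ten weeks to wear off.
2. Switch to uncoated T25s at 40,000 dissociated cells/cm². Use DMEM/F-12 and 10% FBS, omitting B27 and growth factors. Keep a stem medium set as a fitness check.
3. Feed by hand without passaging. Half changes twice weekly are a reasonable starting point, provided suspended cells go back in.
4. Scan weekly, checking that the focus captures floating objects. Choose the scoring day from a non-targeting pilot.
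5. Acquire ten random fields per flask in three independent runs. Rank knockouts against controls by spheres per flask, which is the average per image times flask area divided by image area.
6. Extract RNA at baseline, on day 3 and in week 10. **Keep the final suspended and attached fractions apart**, testing each for target protein, OLIG1 and FN1. Attached controls can turn the target off and pass for knockouts.
7. During weeks eight to ten, transfer each fraction into stem medium and serum, then monitor survival and sphere formation for about a month.
8. Validate hits with a guide-resistant construct, allowing for partial rescue. Also rechallenge 10 to 20 cultures founded from one to three cells. Near-universal control regrowth points to plasticity.

Do the pilot before scaling up, because experience with this assay is limited. If controls remain flat for a few months, you need another readout.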